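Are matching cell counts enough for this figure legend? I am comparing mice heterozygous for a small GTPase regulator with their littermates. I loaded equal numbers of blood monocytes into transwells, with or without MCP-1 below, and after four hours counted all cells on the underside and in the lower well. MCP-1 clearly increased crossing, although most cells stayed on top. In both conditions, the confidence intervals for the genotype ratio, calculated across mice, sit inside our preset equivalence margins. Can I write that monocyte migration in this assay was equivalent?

Yes, you can. Equal counts deserve suspicion when they come from a compartment that cells have been entering and leaving for days, such as the peritoneum four days after thioglycollate. Poorly motile cells may both arrive and depart slowly there, leaving an ordinary total. In that setting, you would trigger exit with LPS against a vehicle control for four hours, and add transwells, before calling migration normal.

Your measurement has no comparable route of loss. The lower compartment started empty, and you counted both the cells attached beneath the membrane and those that dropped off. Slower crossing would therefore give a smaller number. Most cells remained above, so the assay had not simply run out of cells, either.

Go ahead with the usual presentation. Plot one value per mouse for each condition, show basal and MCP-1-stimulated counts separately, and give the genotype ratios with their intervals and your margins. A suitable legend is, "Basal and MCP-1-stimulated migration of blood monocytes was equivalent between genotypes in a four-hour transwell assay."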